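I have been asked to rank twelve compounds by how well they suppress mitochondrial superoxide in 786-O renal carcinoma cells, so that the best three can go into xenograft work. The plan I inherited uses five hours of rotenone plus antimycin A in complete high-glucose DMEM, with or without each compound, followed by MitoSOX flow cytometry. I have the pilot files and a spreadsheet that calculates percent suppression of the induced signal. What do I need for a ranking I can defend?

First I need a signal to suppress. With glucose present, glycolytic cancer cells may barely brighten after five hours of these inhibitors, even at high doses, so I could be ranking noise. I'll rinse twice and give 0.5 µM rotenone plus 100 µM antimycin A in glucose-free DMEM with dialyzed serum. Together, the inhibitors and glucose withdrawal should produce a large rise that neither gives alone. Results differ between labs, so before ranking anything I'll compare vehicle and inhibitors, each with and without glucose, using live-cell medians.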